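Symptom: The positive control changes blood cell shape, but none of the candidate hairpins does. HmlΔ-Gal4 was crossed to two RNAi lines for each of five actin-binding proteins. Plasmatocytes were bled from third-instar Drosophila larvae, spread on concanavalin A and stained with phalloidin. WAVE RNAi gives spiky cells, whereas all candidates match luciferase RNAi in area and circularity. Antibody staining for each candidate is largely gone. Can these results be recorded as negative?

Yes, they can. The driver and control would be suspect if you were scoring lamellocytes, where HmlΔ-Gal4 is off and WAVE loss leaves the outline normal. Those cells call for Tep4-Gal4, which is active from the progenitor stage onward, with frl, Rac2 or Cdc42 RNAi as the control. Your cells are plasmatocytes, in which HmlΔ-Gal4 works and spreading depends on WAVE. The spiky control shows that the assay responds, and the staining confirms depletion. Keep the design, and report no detectable shape change under these conditions.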